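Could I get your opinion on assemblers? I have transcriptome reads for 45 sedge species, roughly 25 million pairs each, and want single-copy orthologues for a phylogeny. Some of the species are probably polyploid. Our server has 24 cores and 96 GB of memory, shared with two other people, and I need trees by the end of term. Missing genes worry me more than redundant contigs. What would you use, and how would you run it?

I'd use rnaSPAdes, which recovers genes about as well as Trinity in much less time. SOAPdenovo-Trans is faster still, but can lose many genes on lightly trimmed reads. If you need its speed, use Rcorrector, strict Trimmomatic trimming (adapter clipping, SLIDINGWINDOW:4:15, MINLEN:30) and k = 21 or several k-mers, and compare BUSCO scores on one species first.

1. Trim with fastp, then assemble one species at a time in rnaSPAdes with default k-mers, 16 threads and a 60 GB limit. At a few hours each, allow one to two weeks.
2. Check the first few with BUSCO (poales) before queuing the rest.
3. Run TransDecoder, then CD-HIT on the proteins at 99%, then OrthoFinder.
4. Polyploids will leave few strictly single-copy groups, so prune gene trees to orthologues or give multicopy trees to ASTRAL-Pro. Build these with MAFFT and IQ-TREE, keeping groups containing at least 70% of species.

If time runs short, replace OrthoFinder by extracting Angiosperms353 loci from your assemblies with Captus.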